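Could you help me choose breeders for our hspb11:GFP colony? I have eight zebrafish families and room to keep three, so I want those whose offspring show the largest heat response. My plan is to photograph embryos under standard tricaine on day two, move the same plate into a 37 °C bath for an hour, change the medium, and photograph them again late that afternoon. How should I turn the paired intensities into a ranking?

Change the heating step before you rank anything. Your plate would carry tricaine into the bath, and a routine dose during that hour abolishes hspb11:GFP induction. Even excellent families would look unresponsive, and you could discard them on the strength of noise.

Drop the first photograph and use unheated siblings as the baseline. Split each family's carriers into heated and unheated groups of 20–30, all in anesthetic-free medium. Give the heated groups their hour at 37 °C at about 48 hours post-fertilization, then return them to rearing temperature. Four to five hours later, add tricaine to each group just before imaging, and use identical camera settings throughout.

Subtract the image background, then score each family as mean heated trunk fluorescence minus mean unheated trunk fluorescence. Working families should show a clear rise. Repeat with another clutch from each family so that one poor spawning does not decide its fate, and keep the three with the strongest consistent induction.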